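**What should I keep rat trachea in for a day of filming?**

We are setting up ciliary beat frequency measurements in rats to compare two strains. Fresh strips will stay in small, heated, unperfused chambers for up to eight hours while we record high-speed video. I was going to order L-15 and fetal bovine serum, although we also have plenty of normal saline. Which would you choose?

**Best answer**

Try a third option. Fresh mouse trachea holds its frequency for twelve warm hours in two salts and glucose, about as well as in serum-supplemented medium, without the expense or undefined ingredients. In warm saline alone it stops beating within six hours. The glucose evidence is preliminary and comes from mice, so check that it carries over to rats.

Dissolve 8.77 g NaCl, 0.309 g KCl and 1.80 g anhydrous D-glucose per liter. You need the glucose because you are going beyond two hours. Dissect in this solution, hold at 37.5 °C without added CO₂, and image warm in about 100 µL.

First, divide several tracheas between this bath and L-15 with 10% serum. Before and after eight hours, measure frequency, count beating cells and track 1 µm beads, since a few surviving cells can beat normally while moving no fluid. Match your strains for time since dissection too, because mouse frequency rises about a third over six to twelve hours.

If the simple bath is consistently worse, use the medium. If both halves stay healthy and agree, use the salts and glucose.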